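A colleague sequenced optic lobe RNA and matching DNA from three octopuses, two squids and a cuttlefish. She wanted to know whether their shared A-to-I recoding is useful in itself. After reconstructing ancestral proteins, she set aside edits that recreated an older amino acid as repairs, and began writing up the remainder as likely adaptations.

Her split cannot answer the question. Restoration shows that G was once tolerated, which adaptive editing also requires, and her remaining sites may now prefer G. She should keep every site and ask how many substitutions must occur if editability is worthless.

For each ancestor-to-descendant path, call ancestral editing from two other species, at least one descending from that ancestor. Leave out the tested species, because substitution erases editing. Count nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). If weak sites prefer A and stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw strong sites prefer A.

Expect at least NA × RN + (N − NA) × RS replacements by G, where RN and RS are background nonsynonymous and synonymous A-to-G rates. A shortfall beyond simulated sampling error supports adaptation among these sites collectively.

Labs disagree, for unresolved reasons, on whether coleoid recoding sites become G less or more often than synonymous edited sites. She should vary species sampling and the ancestral editing rule separately.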